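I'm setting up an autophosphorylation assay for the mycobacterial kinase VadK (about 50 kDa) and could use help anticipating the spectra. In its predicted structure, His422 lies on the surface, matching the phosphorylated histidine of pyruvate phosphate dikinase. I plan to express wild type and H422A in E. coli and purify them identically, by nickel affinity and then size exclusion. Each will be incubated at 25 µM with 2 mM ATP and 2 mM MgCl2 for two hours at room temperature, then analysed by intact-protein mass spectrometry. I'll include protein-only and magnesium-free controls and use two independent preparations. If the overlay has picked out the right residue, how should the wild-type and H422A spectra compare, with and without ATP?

Let's start with what the instrument sees, which is mass alone. A covalent phosphate adds 80 Da, easily resolved at 50 kDa. Bound ATP would add about 507 Da, magnesium about 22 and a phosphate or sulfate adduct about 98, so we can tell these apart. If there were no autophosphorylation, we would see the same main peak with and without ATP. Anything acquired in E. coli will show in our protein-only sample.

Could we lose a real signal? Phosphohistidine is acid-labile, so a long wait in formic acid could erase it. A quick desalting run normally leaves enough to detect, so we keep samples neutral or slightly alkaline until injection and treat the modified fraction as a lower bound.

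Next we ask whether H422A could be negative because it misfolds. Replacing one exposed histidine would have to disrupt the domain, which is unlikely when the side chain contributes little to packing. We also get a check for free, since matching size-exclusion profiles would argue against gross unfolding or aggregation.

So, if His422 is the site, we expect each protein without ATP to show a main peak at its unmodified mass, with H422A 66 Da lighter. With ATP and magnesium, wild type should gain a peak at +80 Da, probably alongside some unmodified protein. Because dikinases pass through a pyrophosphoryl-histidine, a +160 Da species could also appear without implying a second site. H422A should remain unshifted, and the magnesium-free samples should show little or no change. That pattern in both preparations would be good evidence for magnesium-dependent autophosphorylation at His422.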